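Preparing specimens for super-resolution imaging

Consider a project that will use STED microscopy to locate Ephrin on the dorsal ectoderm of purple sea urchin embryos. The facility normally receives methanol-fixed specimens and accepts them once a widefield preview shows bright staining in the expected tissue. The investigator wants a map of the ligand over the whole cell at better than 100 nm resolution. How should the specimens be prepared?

Higher resolution cannot recover staining that a preparation fails to provide. When these embryos are fixed in PEM, a buffer formulated to stabilize the cytoskeleton, most dorsal Ephrin signal is found on basal cytonemes, threads just 0.1–0.2 µm across. According to limited qualitative evidence, neither methanol nor conventional buffered formaldehyde reveals them. All three stain the expected tissue, so the facility's preview would pass a specimen that gives a misleading map.

Fix for 20 minutes in a modified PEM fixative taken from an established sea urchin method. Follow with PBS washes, blocking, and labeling for Ephrin and with phalloidin, using dyes suited to the instrument. Screen by confocal microscopy with the ectoderm in profile, locating its base by DIC and including enough blastocoel for threads of up to 15 µm. The effect is documented for a single antibody, so look for actin-containing threads that your antibody labels dorsally but not ventrally.

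Submit the PEM specimens for STED, and scan the threads as well as the cell bodies.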